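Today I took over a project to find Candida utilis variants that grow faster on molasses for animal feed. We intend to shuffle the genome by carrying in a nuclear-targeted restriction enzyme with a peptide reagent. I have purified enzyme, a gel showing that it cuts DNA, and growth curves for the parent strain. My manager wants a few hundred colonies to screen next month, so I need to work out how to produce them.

The conventional start would be to make spheroplasts, but they burst easily and must rebuild their walls before forming colonies. I would risk shrinking my library for no established improvement, since Xfect gets even very large proteins into this yeast with its wall in place.

My variants depend on good delivery, and buffer is my strongest lever. I'll collect YPD cultures before the OD600 reaches 1 and wash them into 10 mM MES, pH 6.0, with no salt added, at about 4 × 10⁷ cells per mL. I'll titrate the enzyme around 50 µg, allowing 30 minutes at room temperature for complexing with Xfect. An hour with the cells, a PBS wash, and 30 minutes of recovery in YPD at 30°C will precede plating.

Our strain and enzyme may behave differently, so my pilot will cross MES and PBS with early and mid-log cultures and include enzyme without peptide. Uptake alone won't establish that anything reached the nucleus. I need to see rearrangements at the enzyme's recognition sites before committing to the molasses screen.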